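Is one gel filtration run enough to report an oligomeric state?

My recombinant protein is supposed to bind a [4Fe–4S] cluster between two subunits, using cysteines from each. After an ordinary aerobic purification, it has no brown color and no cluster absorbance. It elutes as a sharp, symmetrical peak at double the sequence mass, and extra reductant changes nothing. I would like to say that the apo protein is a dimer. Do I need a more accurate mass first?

A better mass would only confirm that two subunits are together. You need to know why they are together. Those cysteines can pick up a metal from the cells or buffers, and zinc, for example, has no color and stays put in reductant. Your entire sample could be metal-linked even though the true apo protein is a monomer. Here is how to find out.

1. Chelate hard, because everything else depends on it. Use 100 mM dipicolinic acid in 25 mM MOPS, pH 7.0, at room temperature overnight. Seeing no change after a few minutes in EDTA settles nothing.

2. Inject treated and untreated samples at matching concentrations onto the same calibrated column, with degassed buffer containing reductant. If only the treated one is monomeric, suspect a metal bridge.

3. Swap the bridging cysteines for alanines and verify the fold by CD or NMR. Getting monomer with or without chelator ties the bridge to those residues. Knock out any second cluster site in its own construct to learn whether the shared site suffices.

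4. Clear the chelator from your monomer and give it 5 mM DTT plus ferric chloride and sodium sulfide, at up to twelvefold excess, overnight without oxygen. Desalt and rerun it. You are looking for colored dimer from the wild type and none from the mutant. Do not worry if roughly half remains as colorless monomer.

5. Determine iron and acid-labile sulfide promptly, as these clusters can break down over hours even anaerobically. Provided the monomer carries none, clusters per dimer = (bulk iron per two subunits)/(4f), where f is the dimeric fraction of your protein. Deduct clusters bound elsewhere to get bridging occupancy.

Consistent results let you claim an apo monomer that dimerizes upon loading. If the dimer withstands both the mutation and confirmed metal removal, your original reading is probably right.

This advice rests on a single protein in vitro, where the metal was inferred. Elemental analysis on either side of step 1 will test it for yours.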